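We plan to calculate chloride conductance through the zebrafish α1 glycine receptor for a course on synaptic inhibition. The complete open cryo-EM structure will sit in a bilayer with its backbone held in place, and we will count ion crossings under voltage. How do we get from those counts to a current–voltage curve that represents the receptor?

A quick calculation would show too little outward current and invite you to call that receptor physiology.

To see why, write I = qN/t, where N is the net number of outward crossings in time t. Chloride has negative q, so its entry into the cell counts as outward current. With this receptor held at its deposited coordinates, ions enter about ten times more slowly than they leave. The outward conductance, G = I/V, inherits that deficit, and longer counting cannot change the restrained shape.

It follows that the reference shape is the thing to change. Relaxation restores entry in the related channel ELIC5 and appears to help this receptor, though less certainly.

Begin with 5 ns of backbone restraint at 5 kcal/mol/Å², a 20 ns release and 25 ns of equilibration. Continue with four roughly 1 µs runs, with no voltage, a free backbone and the agonist restrained at 0.25 kcal/mol/Å². Check hydration, because some open structures collapse. If the pore survives, restrain at least two open snapshots from the RMSD plateau at 5 kcal/mol/Å², apply voltage, and compare both polarities with recordings.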